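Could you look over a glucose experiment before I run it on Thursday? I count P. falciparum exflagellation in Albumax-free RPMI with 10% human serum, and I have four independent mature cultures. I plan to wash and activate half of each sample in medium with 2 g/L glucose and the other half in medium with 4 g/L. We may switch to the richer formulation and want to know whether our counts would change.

A quick result from one pair of slides could mistake a difference in timing or cell density for an effect of the medium, so pair your samples carefully and use all four cultures. Your usual 10% serum is fine.

Serum becomes a difficulty when one arm is meant to lack glucose. The roughly 0.5 mM it supplies then masks the requirement, while omitting it makes exflagellation erratic, which is why such experiments use about 0.1%. Your media contain about 11 and 22 mM glucose. Both are far above the roughly 0.3 mM that saturates the response, and serum makes the same small contribution to each.

Use one serum pool throughout. Wash matched aliquots at 37°C, resuspend them at equal cell density, and activate at room temperature with 100 µM xanthurenic acid. Stagger the starts so that every slide is read at 20 minutes, and code the tubes so that you count blind. Calculate the ratio of centres between the two media for each culture, then report the geometric mean and its confidence interval.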